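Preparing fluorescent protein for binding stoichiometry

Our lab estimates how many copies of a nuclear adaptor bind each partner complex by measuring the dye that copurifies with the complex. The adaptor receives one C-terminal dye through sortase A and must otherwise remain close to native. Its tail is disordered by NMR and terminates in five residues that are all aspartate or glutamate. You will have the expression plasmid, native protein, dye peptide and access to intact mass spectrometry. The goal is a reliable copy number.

1. Read the five or so residues that will precede the recognition motif. Disorder makes direct fusion look safe, but an acidic stretch in this position can leave many chains unlabeled. Those chains still occupy binding sites and lower the apparent copy number.

2. Place one glycine between the acidic stretch and the motif. This is the key decision, since it can allow nearly full labeling with very little added sequence. Leave the standard extra glycine after the motif too. For an adaptor that deteriorates on the bench, substitute a ten-residue glycine-serine spacer, which can reduce hours of incubation to about half an hour.

3. Set up a pilot with 50 µM adaptor and 10 µM heptamutant sortase at pH 6.8 in 50 mM NaCl. Hold it at room temperature and withdraw aliquots at 30-minute intervals for four hours. A quick incubation on ice will probably leave the one-glycine construct largely unreacted.

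4. Supply the dye peptide at the concentration you can afford at full scale. The times given here assume something like 10 mM triglycine, a 200-fold excess, and a smaller excess may reduce both rate and yield.

5. Integrate the deconvoluted mass peaks and compute conversion = product / (product + substrate + hydrolyzed protein). Assign adducts, such as the +41 Da acetonitrile peak, to the species they came from so that the ratio is not skewed. End the preparative reaction at the plateau, because further incubation gives hydrolysis more time.

6. Check binding against the native adaptor. A small insertion may leave a spectrum almost unchanged without guaranteeing normal function.

7. Divide the measured dyes per complex by the labeled fraction of the final preparation. This gives the copy number provided that labeled and unlabeled adaptor bind equally well.

Repeat the pilot for each new construct. Experience with this effect is limited, and nobody has established how many acidic residues it takes.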